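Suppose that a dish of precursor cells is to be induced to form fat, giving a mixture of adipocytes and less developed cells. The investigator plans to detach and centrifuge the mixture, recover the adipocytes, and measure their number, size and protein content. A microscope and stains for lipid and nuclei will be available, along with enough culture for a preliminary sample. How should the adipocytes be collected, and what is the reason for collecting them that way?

Locate the adipocytes before discarding anything. Those released from tissue float, which encourages the habit of skimming the surface and treating the pellet as precursors. Cultured adipocytes, however, float in some preparations and pellet in others. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures yield floating adipocytes. OP9 cultures induced for six days give no floating layer, and their pellet contains all stages, including many cells above 35 µm.

The OP9 description rests on qualitative observation, and the reason preparations differ is unknown. It might lie in the cells or in their handling. With no established explanation to predict from, each new culture or condition needs a direct check.

First, mix the suspension well and reserve an unspun aliquot. Second, centrifuge a small sample in the usual way. Third, examine its surface, supernatant and pellet for nucleated, lipid-rich cells. Assess maturity by diameter and droplet appearance together, because small cells may also stain. Fourth, compare counts and sizes with the aliquot, since neither end of the tube can be assumed to hold every adipocyte.

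A floating layer can be purified by harvesting and washing. For live, day-14 C3H10T1/2 cells, 200 × g for 3 minutes works.

Pelleted adipocytes can be purified by deterministic lateral displacement, in which micropillars steer large cells aside. Rough estimates for OP9 put large-cell losses below a tenth, against about half in a conventional fluorescence sorter. Calibrate the array with the cells in question. For OP9, a stirred, filtered input in medium with 16% Optiprep works, and a gentle spin reverses the roughly fortyfold dilution. The chip must be custom made, and viability falls modestly over three hours, as it does in unsorted cells left waiting.

Choose the harvest from what the microscope shows. Wash the layer if the adipocytes float, keep the pellet and sort as needed if they sink, and retain both if they divide.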